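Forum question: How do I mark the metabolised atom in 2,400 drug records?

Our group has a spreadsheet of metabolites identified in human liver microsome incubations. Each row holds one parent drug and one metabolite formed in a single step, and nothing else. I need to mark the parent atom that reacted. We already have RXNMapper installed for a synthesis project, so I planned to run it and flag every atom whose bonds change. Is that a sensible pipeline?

Best answer: Metabolite records are written without co-reactants, so added atoms have no source. RXNMapper can fill the gap with an existing atom, mapping a carbonyl oxygen onto a new hydroxyl and inventing bond changes. That is probably why it gives roughly twenty percentage points fewer exact labels than maximum common substructure (MCS) alignment. Start with MCS instead, although LocalMapper does about equally well. The evidence covers one database, so hand-label a random sample, score exact, partial and neighbour-only matches separately, and inspect the partial ones for atoms moved into added groups.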